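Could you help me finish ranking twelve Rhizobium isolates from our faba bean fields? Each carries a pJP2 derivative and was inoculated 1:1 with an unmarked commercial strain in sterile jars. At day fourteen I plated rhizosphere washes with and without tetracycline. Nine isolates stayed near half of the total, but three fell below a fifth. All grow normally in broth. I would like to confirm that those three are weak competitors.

The natural first move is to repeat the competition with more jars, but plasmid loss would reproduce the same decline. A sizeable minority of wild Rhizobium isolates appear to shed pJP2 despite its par genes, and normal growth does not exclude this.

Instead, inoculate each marked isolate alone, harvest at day fourteen, plate without tetracycline, and patch at least 100 colonies onto it. Where retention is near 100%, keep your result. Elsewhere, type the mixture's sensitive colonies by strain-specific PCR, add the plasmid-free cells back to their isolate, and rank again.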